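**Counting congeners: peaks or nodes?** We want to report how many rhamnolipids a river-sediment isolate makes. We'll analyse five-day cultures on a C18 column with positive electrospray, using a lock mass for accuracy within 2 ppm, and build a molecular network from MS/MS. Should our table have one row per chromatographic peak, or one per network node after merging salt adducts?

**Best answer:** Wrong formulas are the common concern, but your mass accuracy largely takes care of that.

Both lists, though, describe molecules that have already been through an energetic step. Wherever that happens, side reactions can yield new forms that pass ordinary tests. A dye intended for a protein's cysteine can end up on amines, and the mislabelled probe still responds in binding assays. Likewise, ions made in your source can have correct formulas and plausible fragments, so counting nodes could as much as double your list.

Go by peaks. Electrospray can apparently add rhamnose to mono-rhamnolipids, probably from sugar freed in the source, and those ions can form nodes. Overlay pairs differing by 146.058 Da. If a weak di-rhamnolipid shares the mono-rhamnolipid's apex and shape, provisionally keep the lighter one, without assuming a heavier parent. Since real di-rhamnolipids also lose sugar, confirm against both standards.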